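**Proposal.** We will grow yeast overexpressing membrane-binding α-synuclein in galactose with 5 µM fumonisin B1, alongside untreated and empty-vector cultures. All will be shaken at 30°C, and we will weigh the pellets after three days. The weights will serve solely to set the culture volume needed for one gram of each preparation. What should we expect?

**Review.** An abundant protein is being compared with its absence, a design that lumps its particular action together with the burden of having it there. In reporter assays, for instance, a tightly tethered enzyme can protect its target even when catalytically dead, possibly by shielding it. Here, too, a generic effect is likely, since sphingolipid inhibition makes even membrane-anchored GFP punctate and toxic while sparing soluble GFP. Calling the damage specific to α-synuclein would require that anchored control.

But the mistake arises only when a cause is assigned, and you are calculating volumes. A shortfall requires the same extra medium whatever produces it. Expect the treated α-synuclein culture to yield least, perhaps by a lot. Proceed as written, and scale each culture from its measured yield.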